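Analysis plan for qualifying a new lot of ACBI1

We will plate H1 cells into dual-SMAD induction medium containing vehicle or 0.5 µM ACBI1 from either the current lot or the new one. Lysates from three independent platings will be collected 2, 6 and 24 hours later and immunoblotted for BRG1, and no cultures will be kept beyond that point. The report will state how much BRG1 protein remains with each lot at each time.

Each band will reflect the BRG1 left in a culture after a known period of exposure, as the degrader directs the protein to the proteasome. Removal is rapid, so dosing at plating and sampling over the following day suits the question.

Treatment has to begin a day before induction when these cultures are to be scored for neural crest or dorsal markers, which a day 0 start leaves unchanged. Here the endpoint is the protein itself, and nothing will be inferred about fate. Dosing will therefore begin at plating as planned.

We will subtract local background from each BRG1 band, using exposures within the linear range, and divide by the total protein signal for its lane. The percentage remaining will be calculated as 100 × (normalized treated signal ÷ normalized vehicle signal), with vehicle taken from the same plating and time point.

We will plot the individual values and their mean against time for both lots, and judge the new lot by how closely its depletion matches that of the current one.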